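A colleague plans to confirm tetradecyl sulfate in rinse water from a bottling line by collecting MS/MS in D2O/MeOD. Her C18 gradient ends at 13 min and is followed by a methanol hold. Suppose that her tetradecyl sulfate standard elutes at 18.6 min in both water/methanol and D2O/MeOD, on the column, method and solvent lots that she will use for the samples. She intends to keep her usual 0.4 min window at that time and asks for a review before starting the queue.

Her schedule is sound. A late anionic surfactant does deserve a second look when a method moves to deuterated eluents. On Kinetex C18 EVO with 0.1% formic acid, long-tailed members of that family that normally emerge in the methanol hold can turn up as much as about 10 min earlier, in sharpened peaks close to where the gradient stops. A window copied blindly from the ordinary run can then collect nothing.

Her window, however, rests on a direct measurement. The standard is the very compound she wants, and it elutes at 18.6 min in both eluents with the same column, program and solvent lots that the samples will meet. Whatever drives the shift elsewhere, it is not moving this compound under her conditions. Opening acquisition back into the gradient would spend scans on a stretch where her target does not elute.

She should keep the usual negative-mode precursor, because the acid's single deuterium is lost when it ionizes, and start the queue with the 0.4 min window at 18.6 min.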